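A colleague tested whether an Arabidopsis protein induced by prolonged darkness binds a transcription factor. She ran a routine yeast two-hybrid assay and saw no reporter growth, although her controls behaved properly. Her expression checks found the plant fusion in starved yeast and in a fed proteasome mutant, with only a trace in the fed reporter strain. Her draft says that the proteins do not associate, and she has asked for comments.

That conclusion could mistake a missing protein for a failure to bind. Her blots suggest that fed yeast sends the fusion to the proteasome. Mimicking starvation with rapamycin would suppress the growth she needs. She should respot the same strain on agar containing 75 µM MG-132, 0.5% DMSO and, for uptake, 0.003% SDS, alongside plates omitting only MG-132. Selective growth above the negative control after three days at 30°C would justify a pull-down. These conditions are unproven for her protein, so she should verify by immunoblot that treatment restores it.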